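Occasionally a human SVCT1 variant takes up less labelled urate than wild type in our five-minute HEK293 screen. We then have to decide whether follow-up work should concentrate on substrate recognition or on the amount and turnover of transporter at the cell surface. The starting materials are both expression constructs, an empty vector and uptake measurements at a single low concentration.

This decision requires separating Km from Vmax, which takes more urate than readily dissolves in neutral buffer.

1. Design the curves for pH 10, expecting wild type to retain about 100% of its uptake. A paper estimate combining dianion formation with alkaline stress gives around 40%, but wrongly presumes that uptake must track bulk monoanion and peak at neutrality. Believing it would cost you the useful concentration range.
2. Prepare sodium-matched Krebs–Ringer buffers at pH 7.4 and pH 10, since transport depends on sodium. Buffer the latter with 20 mM CAPS, which is ineffective near neutrality.
3. Run time courses and choose a linear interval, starting with five minutes, so that you measure initial rates.
4. Test 10 µM labelled urate in both buffers with every construct. Evidence for wild-type tolerance is thin, and a variant could behave differently.
5. Calculate clearance as (cell counts/mg protein/minute)/(medium counts/µL). Remove background by subtracting empty-vector clearance at each pH. Estimate each protein's alkaline-to-neutral ratio with a confidence interval.
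6. Proceed up to 1.5 mM at pH 10 if both ratios are close to one and cells stay intact. If either shifts substantially, report soluble-range clearance at pH 7.4 and leave the mechanism open.
7. Convert clearance to rate by multiplying by concentration, then fit v = Vmax × S/(Km + S). Human wild-type Km lies near the top concentration, so expect wide intervals.
8. Let a clearly raised Km direct you towards recognition, and a clearly lowered Vmax towards surface abundance or turnover. Treat these as pH 10 findings, because both constants can shift without changing tracer uptake.
9. Cross-check at pH 7.4 by inhibiting tracer ascorbate uptake with urate. Simple competition predicts a remaining fraction of 1/(1 + [urate]/Km). Inhibition may be stronger than the alkaline Km implies, so keep physiological follow-up at neutral pH.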